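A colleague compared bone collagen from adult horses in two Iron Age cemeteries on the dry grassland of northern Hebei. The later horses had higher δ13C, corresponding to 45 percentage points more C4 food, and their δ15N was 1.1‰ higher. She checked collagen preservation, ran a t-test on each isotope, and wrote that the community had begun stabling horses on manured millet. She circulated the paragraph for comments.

Most people would start by testing the nitrogen difference against zero. However, wild C4 herbs in semi-arid northern China can sit about 2.3‰ above neighbouring C3 herbs, roughly 1–5‰ by species. She should first subtract that offset multiplied by the change in C4 intake: 1.1 − 2.3 × 0.45 leaves under 0.1‰. Wild grazing could therefore suffice, without ruling out fodder. Because evidence for the offset is mixed, she should propagate her errors, try that range plus zero and negative values, and check against local wild herbivores.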